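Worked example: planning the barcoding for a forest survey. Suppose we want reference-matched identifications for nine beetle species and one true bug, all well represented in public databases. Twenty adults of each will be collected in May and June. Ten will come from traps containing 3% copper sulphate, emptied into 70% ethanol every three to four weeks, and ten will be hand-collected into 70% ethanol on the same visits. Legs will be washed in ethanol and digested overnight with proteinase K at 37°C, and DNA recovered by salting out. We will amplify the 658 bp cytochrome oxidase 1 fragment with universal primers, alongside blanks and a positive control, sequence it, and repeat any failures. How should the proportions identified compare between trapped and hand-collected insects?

Imagine we finish with clean blanks, a strong positive control and good reference coverage, yet many insects remain unidentified. Those controls show that the PCR works and the species can be matched. They can't tell us whether each leg still held intact 658 bp templates, so we work backwards to the trap.

A hand-collected insect goes straight into ethanol. A trapped one sits in aqueous copper sulphate for up to four weeks, roughly two on average, in early summer temperatures. Copper suppresses microbes, but it doesn't dehydrate tissue, so DNA remains exposed to hydrolysis in a mildly acidic solution. Copper also binds DNA and, with reductants from the tissue and oxygen, generates radicals that damage bases and break strands. Later transfer to ethanol repairs nothing.

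Would that be enough? Mitochondrial DNA is abundant, so we must lose nearly all full-length copies before PCR fails. Recent arrivals and well-sealed beetles may escape, but weeks in roughly 0.1 M copper make that loss plausible for many specimens. Copper carried through washing and salting out could also inhibit PCR. Cleanup or dilution can relieve inhibition, whereas repeating the reaction will rarely rescue broken templates.

We should therefore expect most hand-collected insects to be identified and a substantially lower proportion of trapped ones, mainly through failed amplification. The exact gap needs a pilot. We would do better with concentrated propylene glycol and more frequent emptying into 95% ethanol. For copper-exposed material, we can spike extracts with control DNA to detect inhibition and try shorter barcodes.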